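How much can you learn about an event by arriving after it is over? Formulation scientists face this when they digest drug-laden oils in the laboratory. The drug can drop out of the watery phase within five minutes, possibly because digestion products swamp it, yet enough returns within the hour to make the loss look modest.

Immunologists face it when they trap interferon inside stimulated monkey blood cells in order to stain it. Mangabey cells stop producing sooner than macaque cells, so setting the trap late can suggest that they hardly responded. In each case, the observer records the aftermath and takes it for the full effect. Keep them in mind as we turn to your project.

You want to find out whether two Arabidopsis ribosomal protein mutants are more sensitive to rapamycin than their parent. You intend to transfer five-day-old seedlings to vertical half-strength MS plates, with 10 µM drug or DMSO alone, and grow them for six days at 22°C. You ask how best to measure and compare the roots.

You too will set something off and have a long period in which it could subside. Transfer is your addition of enzyme, and slowed elongation your drop in concentration. Like the two monkey species, your lines might also differ in how long they respond. Final lengths would blend strength with duration, and could make a hypersensitive mutant look unremarkable.

There is a specific reason for concern. In wild type, inhibition by 10 µM rapamycin can fade completely in one or two days on solid medium. The drug may be coming out of solution, though that is unproven, and you will need to establish the timing on your own plates.

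Please dot each tip's position on the back of the plate at transfer and every 24 hours, checking for precipitate as you go. Scan on day six and measure between dots. For every line, divide each day's mean growth on rapamycin by that day's mean on DMSO. If the ratios rise towards one, compare all three lines over the same early days, probably the first two, and show the whole curve alongside.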